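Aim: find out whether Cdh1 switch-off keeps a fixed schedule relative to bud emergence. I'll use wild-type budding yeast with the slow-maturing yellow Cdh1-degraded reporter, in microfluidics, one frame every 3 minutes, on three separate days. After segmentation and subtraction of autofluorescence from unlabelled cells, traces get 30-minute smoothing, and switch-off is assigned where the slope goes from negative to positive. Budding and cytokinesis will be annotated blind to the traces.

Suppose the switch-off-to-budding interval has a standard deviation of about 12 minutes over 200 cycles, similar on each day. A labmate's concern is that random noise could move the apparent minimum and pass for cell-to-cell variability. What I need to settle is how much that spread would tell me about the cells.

Your labmate's mechanism is real, so the useful question is how large it would have to be. Independent errors add as variances. Sampling both events every 3 minutes contributes only about 1.2 minutes, and a frame or so of uncertainty in budding adds little more. If the total timing error were roughly 3 to 6 minutes, your 12 minutes would still contain about 10 to 11.6 minutes of real spread. Noise would need to reach 8.5 minutes to explain half the variance, and about four frames to explain it all. With smoothing over ten frames, that is unlikely for a trace with a clear fall and rise. It becomes plausible if traces sit at background for a long time, which you can see directly.

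Slow maturation also deserves thought, because it delays the rise. However, Cdh1 destroys already fluorescent protein, so the decline stops when degradation stops, without waiting for maturation. Any common lag from maturation or smoothing shifts the mean interval without widening it. Differences in trough shape can make that lag vary, particularly in daughters with a long G1, but they would have to move the minimum by many minutes to account for your result.

The likeliest reading is that most of the spread is biological, and that switch-off is not tightly locked to bud emergence. Treat 12 minutes as an upper estimate of that variability, with roughly 10 to 11 plausible if the troughs are well defined. Agreement between days cannot measure the error, since noise would reproduce too. To put a number on it, add your measured residual noise to simulated traces with known switch-off times and realistic troughs, run the same pipeline, and subtract the resulting variance, treating mothers and daughters separately. The spread will not tell you whether switch-off or budding is the more variable event.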